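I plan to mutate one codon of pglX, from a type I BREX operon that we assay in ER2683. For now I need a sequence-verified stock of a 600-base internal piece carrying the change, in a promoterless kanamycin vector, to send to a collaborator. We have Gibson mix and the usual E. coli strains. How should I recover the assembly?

Use DH10B or whichever cloning strain you normally use for small inserts, for the following reason. Defence genes do raise a question about the first host, because when cloned DNA handicaps a cell, damaged copies gain the advantage. That is probably why a complete BREX operon can come back inactivated from DH10B, and should go directly into a host known to maintain it, such as ER2683.

Such selection needs a harmful activity to act against. Your insert is part of one gene, with no promoter and none of its partners, so there is no working defence system for a mutation to switch off.

Transform as usual, allow an hour's recovery, and plate on kanamycin. Sequence the insert from two or three colonies and send a correct one.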